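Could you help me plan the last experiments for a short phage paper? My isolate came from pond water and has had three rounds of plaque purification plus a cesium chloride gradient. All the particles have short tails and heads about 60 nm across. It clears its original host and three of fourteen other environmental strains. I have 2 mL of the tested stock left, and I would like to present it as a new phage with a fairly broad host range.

Spend part of those 2 mL on finding out how many phages you have. Two with matching particles can survive that whole purification together, and your breadth could be their combined ranges. Nobody can give you reliable odds, so check directly.

First, digest free DNA with nuclease, extract the packaged DNA and sequence it deeply. Request a de novo assembly of all clean reads, with every contig and the unmapped reads returned to you. A single genome explaining essentially all viral reads supports your claim of one phage.

If you get several genomes, each with terminase, portal and capsid genes, make specific primers for each. Test several new plaque lysates, plus uninfected host in case of a prophage. Amplify and resequence any lysate positive for only one. If none is, present the phages as co-occurring.

Finally, confirm growth on all four strains by dilution plating. With a mixture, use quantitative PCR for each genome to identify which one multiplies on which strain.

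Until then, make "the stock" the subject of every host range sentence, and say that it may hold more than one phage.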